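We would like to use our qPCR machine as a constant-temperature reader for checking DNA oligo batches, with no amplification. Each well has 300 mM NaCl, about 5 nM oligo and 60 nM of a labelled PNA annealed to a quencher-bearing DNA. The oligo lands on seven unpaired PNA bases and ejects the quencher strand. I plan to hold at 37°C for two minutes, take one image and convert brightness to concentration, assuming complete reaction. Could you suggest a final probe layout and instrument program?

Change both the probe and the hold, or incomplete reactions will make good batches look dilute. Two minutes would be reasonable for an all-DNA probe reacting near 10⁶ M⁻¹s⁻¹. Ejecting DNA from PNA is at least about ten times slower under your conditions.

Order the probe with ten unpaired bases. Unlike a DNA toehold, a PNA toehold keeps gaining speed beyond six, although ten still only gets you near 10⁵ M⁻¹s⁻¹. Gains beyond ten are uncertain.

Estimate the wait for 90% signal by dividing 2.3 by the product of rate constant and probe concentration. At 60 nM, that is roughly 6 minutes optimistically, or 21 minutes using 3 × 10⁴ M⁻¹s⁻¹. Double those times for 99%.

For the pilot, program 120 holds of 30 seconds at 37°C, imaging after each. Include a pure oligo standard and a matching well annealed beforehand to show the true final brightness. Attached dyes and GC content can shift the rate, so fit the standard to F₀ + A[1 − exp(−k_obs·t)]. Then place your routine image no earlier than 4.6/k_obs.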